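Stop the recording too soon, and you'll call a working enzyme dead. Enzymes that burst bacteria are assayed by watching a cloudy suspension clear. The normal one acts promptly, but a mutant may do little for an hour and then clear it rapidly, possibly because damage to the cell wall has to build up.

Immunologists meet something similar when they vaccinate mice with a virus carrying a tumor's self-antigen. They sample around day ten, when antiviral T cells peak. Yet the antitumor response may take a month to stand out, perhaps owing to competition between the two. In each case, the sprinter has decided when the race ends.

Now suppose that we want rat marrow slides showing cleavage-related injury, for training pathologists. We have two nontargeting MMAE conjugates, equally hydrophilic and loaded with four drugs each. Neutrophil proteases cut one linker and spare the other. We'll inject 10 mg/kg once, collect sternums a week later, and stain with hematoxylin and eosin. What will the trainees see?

Ask where that week came from. It was chosen for a fast kind of injury, and a slower kind, caught that soon, looks like health. Our cleavable conjugate is the lagging mutant, and our collection day is the antiviral peak. So the trainees will probably see two similar sets of slides, and may go away believing that cleavage is harmless.

No analogy will give you the right schedule. You need to know that first-week toxicity appears to depend largely on hydrophobicity, whereas injury from protease cleavage seems to add up dose by dose. You could simply watch the enzyme for longer, but these rats need further injections. Give 10 mg/kg on days 1, 8, 15 and 22, with a vehicle group alongside. The support for that schedule is slim, so check neutrophils and reticulocytes on days 22 and 28. Then collect sternum and femur on day 29, when the cleavable group should show the depletion you want to teach.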